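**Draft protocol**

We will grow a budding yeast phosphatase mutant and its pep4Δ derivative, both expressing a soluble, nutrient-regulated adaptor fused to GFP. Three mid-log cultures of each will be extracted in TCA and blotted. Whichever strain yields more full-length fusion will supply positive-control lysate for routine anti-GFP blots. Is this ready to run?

**Comments**

This comparison uses a deletion with several possible consequences. Such changes mislead when their whole effect is assigned to one lost function. Removing Pep4 can restore a protein with no sign that it reaches the vacuole, possibly by altering nutrient signaling, so a stronger band would not locate its degradation.

That may well happen in your cells. However, you are only choosing a source of GFP antigen. Fusion spared indirectly binds the antibody just as fusion spared from vacuolar digestion does, and the same strain wins under either explanation. Go ahead as drafted:

1. Harvest both strains at the same density and extract in TCA.
2. Load equal total protein and probe for GFP.
3. Compare unsaturated full-length bands across the three cultures.
4. Freeze aliquots of lysate from the richer strain.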